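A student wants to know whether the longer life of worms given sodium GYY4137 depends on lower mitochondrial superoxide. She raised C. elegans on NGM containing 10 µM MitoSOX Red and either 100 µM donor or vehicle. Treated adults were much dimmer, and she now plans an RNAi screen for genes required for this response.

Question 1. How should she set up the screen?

Answer. She should treat and stain on separate plates, and confirm the response before screening. Worms grow without dye, receive three M9 washes, and stain briefly in darkness on donor-free plates with 10 µM MitoSOX. They then clear gut dye for an hour on plain seeded plates. This workaround is unvalidated and needs a pilot.

Question 2. Why can't her existing images justify the screen?

Answer. GYY4137 can quench MitoSOX on the plate, leaving worms dim whatever their superoxide level. She could spend months seeking genes for something that happens in agar. Any decrease needs support from an independent redox sensor and a membrane potential check.

Question 3. Evidence for this quenching is limited. How can she check it herself?

Answer. Without worms, she should compare the color and fluorescence of seeded plates containing vehicle, donor, dye plus vehicle, and dye plus donor. She then repeats these combinations in buffer with xanthine and xanthine oxidase and calculates (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A value reproducibly below one rules out shared plates.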